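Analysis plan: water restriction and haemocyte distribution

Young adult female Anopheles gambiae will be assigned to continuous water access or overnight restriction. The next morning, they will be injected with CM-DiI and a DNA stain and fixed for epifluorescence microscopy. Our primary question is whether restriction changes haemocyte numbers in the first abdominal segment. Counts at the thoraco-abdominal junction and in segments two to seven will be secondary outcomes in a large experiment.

The primary outcome and the junction count will come from unopened females, fixed at five to six days old. Routine dissection can make first-segment cells go missing from the tally, an effect best explained by fluorescence from dye entering torn flight muscle.

After removing the head, legs and wings, we will count through the dorsal cuticle at 200–400×, scoring cells of 9–18 µm that contain both stains. We will verify that visibility is similar under the two watering regimes.

A preliminary check will settle the preparation for segments two to seven. About 15 females will be counted whole, dissected and counted again, with any new muscle staining noted. Where a segment's counts are maintained, we will use the ordinary dissection. Where they decline, we will count that segment intact. The choice for each site will apply to both groups and be fixed before the main experiment.

We will conclude that restriction alters first-segment haemocyte numbers only if the counts taken before dissection support it.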